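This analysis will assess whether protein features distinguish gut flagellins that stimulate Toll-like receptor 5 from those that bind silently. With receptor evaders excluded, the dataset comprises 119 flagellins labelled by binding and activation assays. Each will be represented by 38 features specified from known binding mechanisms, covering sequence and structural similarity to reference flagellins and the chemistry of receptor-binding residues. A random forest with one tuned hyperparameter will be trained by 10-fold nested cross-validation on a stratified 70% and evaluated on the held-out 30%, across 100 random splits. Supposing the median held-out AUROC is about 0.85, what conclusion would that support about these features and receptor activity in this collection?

A median held-out AUROC of about 0.85 will support the conclusion that these features carry substantial information distinguishing stimulatory from silent flagellins in this collection. The model would rank a randomly chosen stimulator above a randomly chosen silent binder roughly 85% of the time.

With 38 features and only 119 proteins, a forest could certainly fit chance patterns in its training data. For those to inflate the reported score, however, test labels would have to influence model building, or the result would have to rest on a lucky split. Here the features are specified from binding mechanisms, tuning stays within the training 70%, and each score comes from about 36 proteins that the model has not seen. With reasonably balanced classes, an uninformative model would score 0.5 with a standard deviation of roughly 0.1 on one split. The 100 splits reuse the same proteins and are not independent replications, but their median removes most of the luck of partitioning, and 0.85 lies far beyond what chance would plausibly give.

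The result will therefore be reported, with its spread across splits, as good discrimination among these receptor-binding flagellins. The claim will be that similarity to reference flagellins and binding-residue chemistry jointly predict receptor activation in this set, without implying that any single feature causes it.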